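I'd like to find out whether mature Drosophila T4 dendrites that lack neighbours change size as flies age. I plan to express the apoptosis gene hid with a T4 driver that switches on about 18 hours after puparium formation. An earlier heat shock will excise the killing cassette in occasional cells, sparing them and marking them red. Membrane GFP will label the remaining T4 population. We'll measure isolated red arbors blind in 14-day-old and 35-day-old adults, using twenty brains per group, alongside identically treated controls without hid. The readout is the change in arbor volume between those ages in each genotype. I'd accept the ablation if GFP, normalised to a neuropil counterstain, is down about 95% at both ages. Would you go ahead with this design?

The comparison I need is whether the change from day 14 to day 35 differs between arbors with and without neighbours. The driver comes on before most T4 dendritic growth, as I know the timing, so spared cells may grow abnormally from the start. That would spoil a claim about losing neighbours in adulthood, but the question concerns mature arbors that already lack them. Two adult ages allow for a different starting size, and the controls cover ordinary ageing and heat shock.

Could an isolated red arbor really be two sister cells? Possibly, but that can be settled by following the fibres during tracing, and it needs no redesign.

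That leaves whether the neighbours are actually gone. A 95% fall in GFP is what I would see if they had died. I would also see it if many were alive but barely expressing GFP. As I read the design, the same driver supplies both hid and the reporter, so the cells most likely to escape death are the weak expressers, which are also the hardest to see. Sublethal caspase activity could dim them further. How much could that hide, though? The criterion allows only a twentieth of the control signal to remain. For a large share of T4 cells to fit within that, they would have to be almost dark. Either the driver would have to miss much of the population, which would show as poor labelling in the controls without hid, or many cells would have to stay damaged enough to lose their GFP yet alive for five weeks. Nothing stated suggests either. A few faint survivors are possible, but they would still leave the red arbors heavily deprived of neighbours.

Could the killing simply be slow? Cells must accumulate Hid, die and be cleared, so neighbours might linger while the dendrites grow. But the first measurement is at adult day 14, and the design requires about 95% loss both then and at day 35. The neighbours are therefore shown to be largely gone across the interval being compared, and whatever they did in the pupa is already part of the day 14 baseline.

I would go ahead as designed, with the proposed driver, twenty brains per group, blind measurement and the GFP criterion at both ages. I expect it to show whether mature arbors deprived of neighbours change volume differently from controls.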